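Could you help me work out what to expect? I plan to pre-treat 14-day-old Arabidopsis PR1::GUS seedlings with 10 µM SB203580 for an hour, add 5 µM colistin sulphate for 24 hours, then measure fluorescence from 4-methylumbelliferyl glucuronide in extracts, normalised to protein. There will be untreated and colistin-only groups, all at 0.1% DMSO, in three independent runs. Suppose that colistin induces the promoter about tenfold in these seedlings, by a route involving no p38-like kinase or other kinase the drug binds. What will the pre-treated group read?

SB203580 is an ATP-competitive inhibitor of p38 kinases that also binds a handful of other kinases. On your supposition, none of these lies between colistin and the PR1 promoter, so the drug has nothing to block in that route. The promoter should be activated as usual, and GUS should accumulate over the 24 hours just as it does with colistin alone.

The remaining question is whether 10 µM could lower the reading some other way. It would have to poison the seedlings, broadly suppress transcription or translation, inhibit GUS itself, or interfere with the fluorescence. This is an ordinary working concentration for the compound, which is not a general inhibitor of gene expression, and a day's exposure is unlikely to do substantial harm to two-week-old seedlings. GUS is a stable bacterial hydrolase that needs neither ATP nor phosphorylation, so there is no particular reason for a kinase inhibitor to affect it. Most of the drug also stays behind in the medium, and what is carried in the tissue is diluted through extraction, the reaction and the stop buffer, probably to well below 1 µM. That is far too little to absorb an appreciable share of the light used to measure 4-methylumbelliferone. Normalising to protein takes care of modest differences in seedling size or extraction yield, and DMSO is matched across the groups. None of these effects is likely to make a meaningful dent in a tenfold induction.

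Expect the pre-treated group to read about ten times the untreated level per milligram of protein, essentially the same as the colistin-only group. Individual runs may put it somewhat above or below colistin alone, but there should be no consistent reduction across the three.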